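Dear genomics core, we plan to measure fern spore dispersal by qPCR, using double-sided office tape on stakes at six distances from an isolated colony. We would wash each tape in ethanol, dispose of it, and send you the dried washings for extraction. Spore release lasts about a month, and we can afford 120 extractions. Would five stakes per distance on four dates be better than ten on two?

Both designs send every sample through the same step, in which the catch is parted from its trap and the trap is thrown out. Replication averages away scatter, but it can't restore a loss that all the replicates share.

If your washings deliver little usable material, the distant stakes will fall below detection and dispersal will look too short. At worst you will buy 120 negatives. We raise this because fungal spores soaked off adhesive PCR film in ethanol or acetone can give no qPCR signal from the residue. As the explanation is unknown, we can only suspect the same of ferns on office tape.

For those fungi, beating the film itself with beads recovers about as much DNA as pipetting the spores in, so long as the adhesive survives. Carbon tape, for instance, breaks into clumps and can yield nothing.

Please therefore reserve about twenty extractions for a pilot. Dry three tenfold loads of fern spores overnight onto your tape and onto Microseal 'B', in duplicate 3 × 1 cm pieces. Send them unwashed, with matching spore aliquots and an unused piece of each material. We will beat them directly, inspect the adhesive, and compare copy numbers. Choose a material that stays intact and gives recovery near one, and then we can divide the remaining extractions between stakes and dates.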